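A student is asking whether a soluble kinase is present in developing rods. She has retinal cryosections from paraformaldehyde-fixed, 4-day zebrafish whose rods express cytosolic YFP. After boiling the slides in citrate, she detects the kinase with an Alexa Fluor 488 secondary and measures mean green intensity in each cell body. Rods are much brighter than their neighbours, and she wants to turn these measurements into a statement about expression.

Move the kinase to a far-red dye on fresh sections. The reason follows from what the detector adds together in a rod:

Green = A + B + sY.

Here A is signal due to the primary, B is background, Y is the original reporter brightness, and s is the fraction surviving treatment. Subtracting background leaves A + sY, which equals A only when s is zero. Boiling can achieve that for GFP, but YFP can stay bright, even after lithium borohydride. Her measurements are therefore compatible with A = 0. Neighbouring cells offer no correction because they lack Y, and shape offers none because both proteins fill the cytosol.

In far-red the reporter term drops out, leaving A + B. Omitting the primary on sections from the same line measures B, and an excess over that supports expression, given a validated antibody.

No general value of s is known, and reports conflict. She should image unstained sections before and after boiling at her staining exposure. Only if treated rods match those of a treated non-transgenic sibling is green usable.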